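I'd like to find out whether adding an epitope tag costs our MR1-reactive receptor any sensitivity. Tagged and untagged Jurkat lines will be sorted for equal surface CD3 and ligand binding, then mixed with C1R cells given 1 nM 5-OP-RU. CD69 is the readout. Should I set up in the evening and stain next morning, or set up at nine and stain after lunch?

Most people would worry that the tag lowers receptor expression, but your sorting takes care of that. What concerns me is that a developing response will be judged from a single moment.

When a system has time to make up lost ground, its final state understates what happened on the way. During simulated digestion of some oily drug formulations, the drug in the aqueous phase plunges within minutes and then partly recovers, possibly because early digestion products briefly overload the medium. An endpoint sample misses much of the drop.

Your tagged line could make up ground too. CD69 builds towards a ceiling, so the untagged line may level off while a less efficient one keeps climbing. By morning you could declare a damaging tag harmless.

Take the daytime schedule. Receptors about tenfold apart in early ligand sensitivity can give identical CD69 overnight, at a dose that separates them at four hours. Mix 100,000 Jurkat cells with 50,000 presenting cells in triplicate, and stop every well at four hours. Include vehicle wells, and give both lines plate-bound anti-CD3 for the same period to check their general signalling capacity. Compare intensity as well as percentage positive. If the lines still match, try two hours before accepting the tag.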